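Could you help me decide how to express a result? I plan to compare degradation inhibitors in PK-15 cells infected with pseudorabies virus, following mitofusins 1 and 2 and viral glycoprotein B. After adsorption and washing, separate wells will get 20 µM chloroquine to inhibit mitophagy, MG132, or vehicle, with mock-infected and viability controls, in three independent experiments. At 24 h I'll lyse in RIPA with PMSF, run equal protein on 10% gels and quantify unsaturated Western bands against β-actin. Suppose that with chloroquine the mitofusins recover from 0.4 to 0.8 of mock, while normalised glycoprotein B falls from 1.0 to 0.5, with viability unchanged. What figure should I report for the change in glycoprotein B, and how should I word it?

Let's start with the arithmetic. We divide glycoprotein B by actin in each lane, then compare chloroquine with infected vehicle wells, since mock cells have no glycoprotein B. That gives us 0.5 divided by 1.0, or a 50% decrease. The mitofusins have a different reference, the mock wells, so we keep those figures separate.

Could the measurement manufacture that halving? Actin per microgram of protein would have to double, which is unlikely with unchanged viability and would be obvious on unsaturated blots. We should also remember that pseudorabies glycoprotein B is cleaved by furin, so a change in processing could move signal between bands. Half of our chosen band would have to move to explain the result, and we would normally see the precursor building up on the same gel. We should state which bands we measured and include both precursor and cleaved forms where the antibody detects them.

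Next we ask what we can credit for the decrease. Chloroquine raises the pH of endosomes and Golgi compartments as well as lysosomes. Adding it after adsorption largely spares initial entry, but over 24 hours it could affect glycoprotein trafficking, assembly and spread independently of mitophagy. Such effects could plausibly be twofold, so they limit our explanation, although the measured decrease stands. Nor does half the protein necessarily mean half the infectious virus.

So we report a 50% reduction, with the spread across the three experiments. We could write: "At 24 h post-infection, 20 µM chloroquine reduced β-actin-normalised glycoprotein B by 50% relative to infected vehicle controls (0.5 versus 1.0; n = 3), with no change in viability. Mitofusin levels rose from 0.4 to 0.8 of mock." We attribute the change to chloroquine treatment, without claiming that mitophagy inhibition or mitofusin recovery caused it.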